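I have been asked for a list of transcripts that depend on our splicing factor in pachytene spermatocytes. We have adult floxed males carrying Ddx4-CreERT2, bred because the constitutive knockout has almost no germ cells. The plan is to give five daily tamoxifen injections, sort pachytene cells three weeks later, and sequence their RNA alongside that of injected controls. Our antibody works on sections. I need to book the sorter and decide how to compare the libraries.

Before booking anything, I must find the day when there are mutant pachytene cells to sort. They can lose a protein within days without dividing. If they then die while their precursors stall, a three-week sort will mostly recover cells that escaped deletion, and my transcript list will be misleadingly short.

I will section testes 0, 2, 4, 6 and 8 days after the final dose and stain for SYCP3, H1t and the factor. For each day, I will multiply mid-to-late pachytene cells per tubule by the fraction lacking the factor to estimate usable yield. The sort goes on the first day when most are negative and their number is still close to that in injected controls. Holding out for cleaner depletion could leave me with hardly any mutant cells.

I can pencil in day 2, but that guess rests on a single gene, so my sections will decide. If numbers hold and depletion keeps improving, I will try later days. I will also fix a piece of testis from every sequencing donor and confirm protein loss before making its library.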